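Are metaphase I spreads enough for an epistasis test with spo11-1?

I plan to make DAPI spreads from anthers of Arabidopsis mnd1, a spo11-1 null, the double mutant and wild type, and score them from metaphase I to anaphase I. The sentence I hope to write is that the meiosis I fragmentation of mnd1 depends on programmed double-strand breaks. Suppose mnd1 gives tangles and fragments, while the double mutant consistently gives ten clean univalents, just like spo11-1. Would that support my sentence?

Yes, it would, and the stages you have chosen are the right ones for it.

Clean univalents can mislead when they are offered as proof that breaks have been repaired. In male meiosis of Arabidopsis mnd1 dmc1, a large minority of first-division cells look intact, although almost every cell has fragments in the second division. Anyone claiming restored repair from an improved meiosis I therefore has to look after the sister chromatids separate, as at anaphase II.

Your second mutation, however, is a spo11-1 null. The programmed breaks do not form, and you are making no claim that anything was repaired. You are asking whether the damage seen in meiosis I goes away when those breaks are removed, and first-division spreads answer that directly.

Score fragments and links at the same stages in all four genotypes. Expect the univalents to segregate randomly, and do not record uneven groups of whole chromosomes as breakage. If the double mutant matches spo11-1 as you describe, write your sentence as it stands.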